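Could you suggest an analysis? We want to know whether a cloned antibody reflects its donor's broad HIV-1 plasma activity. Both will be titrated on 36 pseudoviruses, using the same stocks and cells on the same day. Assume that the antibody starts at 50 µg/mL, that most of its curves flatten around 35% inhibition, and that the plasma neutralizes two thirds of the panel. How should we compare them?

Most people would worry first about batch differences, but your shared stocks, cells and day take care of that. I'm more interested in how modest responses will become yes-or-no calls. When a pass mark is modelled on typical successes, real cases of another sort fail together, and nobody examines them. Soil-kit DNA from phenolic-rich roots, for example, can fail the usual absorbance purity standards and still amplify in PCR.

Your pass mark would ordinarily be the IC50. A curve that stops at 35% has none, however much antibody you add, so inhibited viruses would be labelled resistant. The clone would look narrow, and you would credit the plasma's breadth to something else.

It may share the plasma's specificity despite those low ceilings, so score the whole panel at absolute IC20. Fit a free plateau T, midpoint m and slope h, then calculate IC20 = m × [20/(T − 20)]^(1/h). Count a virus as sensitive only if T exceeds 20 and inhibition reaches 20% reproducibly and dose-dependently within your range. Run irrelevant and weakly neutralizing antibodies alongside, raising this working threshold if their noise crosses it. Finally, look for overlap with the plasma-sensitive viruses and a strong negative rank correlation between IC20 and plasma ID50.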